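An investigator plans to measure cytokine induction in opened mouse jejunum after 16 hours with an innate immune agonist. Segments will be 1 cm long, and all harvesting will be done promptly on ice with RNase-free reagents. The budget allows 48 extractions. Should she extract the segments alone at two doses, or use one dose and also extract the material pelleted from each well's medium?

RNA decay during harvest is the familiar fear, but cold, clean, prompt handling addresses it. More consequential is that the first design lets one physical fraction speak for an entire culture. When components separate according to their nature, the retained fraction gives a biased account. Thus a protein can seem scarce in centrifuged worm extract simply because it has left with the discarded membranes.

Here the discard would include any detached villi. In overnight cultures of neighbouring ileum, these can bear the whole detectable response. Jejunum may do the same, in which case both doses could look falsely inactive.

She should choose the second design, which tests that possibility. A reasonable first attempt is to spin medium and rinses at 500 × g for five minutes at 4 °C, confirm villi microscopically, and lyse the pellet apart from the wall. Each fraction needs its own fold change. Since ileal villi can respond more strongly when the segment carries a Peyer's patch, she should match treated and control segments for patches within each mouse.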